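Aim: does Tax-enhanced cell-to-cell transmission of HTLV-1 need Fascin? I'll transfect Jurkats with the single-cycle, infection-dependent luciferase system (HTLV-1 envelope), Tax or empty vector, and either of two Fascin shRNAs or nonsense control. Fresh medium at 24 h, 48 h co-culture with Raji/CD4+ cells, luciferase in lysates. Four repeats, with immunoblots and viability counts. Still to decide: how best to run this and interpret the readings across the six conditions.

The obvious reading is that luciferase measures cell-to-cell transmission, since the reporter only works after reverse transcription in an infected cell. If Tax needs Fascin, it should raise the signal with the nonsense control and raise it less with both Fascin shRNAs.

Could free particles in the shared medium supply that signal? They would have to rival contact-mediated infection, but cell-free HTLV-1 with its own envelope is very poorly infectious, by roughly orders of magnitude. Their contribution should be negligible, so ordinary mixed co-culture is appropriate.

I'll run all six conditions together in each repeat, with equal viable donor numbers, a fixed donor-to-target ratio and equal total DNA. Blots will confirm knockdown and comparable Tax. After subtracting background, I'll calculate Tax/empty-vector ratios for each shRNA and compare log ratios across the four repeats. Smaller ratios with both hairpins would mean Fascin contributes to the Tax enhancement. Equal proportional drops with and without Tax would indicate a general role in transmission. Either way, the signal can be read as cell-to-cell transmission.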